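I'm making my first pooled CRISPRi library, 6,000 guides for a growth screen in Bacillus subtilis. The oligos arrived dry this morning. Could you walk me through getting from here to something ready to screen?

Amplify the pool lightly, clone it in E. coli, then move it into Bacillus, keeping at least 100 transformants per guide (600,000) at both steps. I'm assuming Golden Gate cloning into an integrating vector, with inducible dCas9 already in your strain.

1. Spin the tube, dissolve to 10 ng/µL in low EDTA TE, and freeze aliquots.
2. Run four 50 µL high-fidelity PCRs with about 1 ng each for 10 to 14 cycles, stopping before the plateau. Check the size and purify on a column suitable for short fragments.
3. Assemble about 500 ng of vector with a threefold molar excess of insert, cycling 30 times between 37 and 16 °C for BsaI. Finish with a digestion step, and include a no-insert control. Gibson works if your flanks are homology arms.
4. Desalt, electroporate into high-efficiency E. coli, and spread on large plates. Count dilutions, aiming for background below 1%, and sequence about 20 colonies.
5. Scrape, midiprep and sequence the guide region, since cloning can skew even a balanced PCR pool. Look for about 99% of guides present and a 90th/10th percentile ratio below about 5. If it falls well short, repeat the assembly before moving into Bacillus.
6. Linearize the plasmid outside the homology arms and transform naturally competent Bacillus. This is the likeliest bottleneck, so pilot it now with a control guide and scale accordingly. Inducible comK helps if yields are low.
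7. Select on plates without dCas9 inducer, avoiding prolonged incubation. For amyE integration, check a few dozen colonies for loss of starch clearing.
8. Scrape, mix, and freeze single-use aliquots in 15% glycerol at −80 °C. Sequence one to confirm representation.

Before screening, confirm that an essential gene guide slows growth on induction, typically with 1% xylose for a xylose promoter. Then run three replicates with and without inducer for about ten doublings, collecting a starting sample and carrying at least 1,000 cells per guide through each dilution.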